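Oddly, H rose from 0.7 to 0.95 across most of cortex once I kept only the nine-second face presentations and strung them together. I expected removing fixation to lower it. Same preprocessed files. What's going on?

The rise most likely comes from cutting and joining the series, especially as it covers most of cortex rather than just face-responsive areas. Joining short task segments generally lifts H towards the value of similarly segmented rest, so comparing 0.95 with 0.7 confounds processing with any face effect.

The mechanism is unsettled, with three causes worth considering:

- The original 0.7 was held down by the task cycle. Regular alternation flattens the fluctuation plot at longer scales, and splicing alters that rhythm. Regress out the task and see whether the intact run's H rises, particularly in visual cortex.
- The fitting range has moved. If your code sets windows from series length, the shorter series is fitted at shorter scales, where haemodynamic smoothing steepens the slope. Set the same windows explicitly for both versions.
- The joins have changed the time axis. Segments sit at different levels of slow drift and global signal, so joining them creates steps. Demeaning each segment won't rescue this, because it removes the slow structure and forces H down.

Start by overlaying the two log-log plots with identical windows, which will show a changed range or a bend. Then apply the same cuts to a resting run, or to simulated series with H of 0.7 and similar drift and filtering. Both may barely move, which wouldn't clear the splicing, since neither has a task rhythm.

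You can still use the joined series as a comparative index of short-scale structure. Compare it with another condition cut identically, or with rest cut into nine-second pieces and shuffled, matching total length. Without rest data, try joining equal-length fixation segments. Fit small scales that are straight in every condition, and compare region by region, since strongly engaged visual areas may stay low while the average rises.

For longer scales, I'd estimate H on continuous task residuals, using windows from about 10 volumes to a fifth of the run. Use a GLM for face response amplitude, bearing in mind that the response peaks about five seconds late, so your current cuts miss much of it. Testing long-range memory during faces would need continuous viewing for five minutes or more, with a matched control run.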